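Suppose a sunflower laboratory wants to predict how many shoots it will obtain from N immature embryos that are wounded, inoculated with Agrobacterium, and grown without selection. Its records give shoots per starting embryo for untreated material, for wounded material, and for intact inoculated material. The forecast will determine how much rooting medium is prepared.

Each count reflects the tissue's response to everything it experienced. Let b be the untreated yield, w the change from wounding, and a the change from inoculating intact embryos. The records supply b, b + w, and b + a.

Wounding also changes which cells meet the inoculum, so the combined yield is

Y = b + w + a + i,

where i is the interaction. No existing record contains i. Even if a is zero, the wounded-only yield is therefore no upper bound. In camelina, tentative evidence suggests that i can be large enough to double that yield. In sunflower, it could be negative.

Thus Y must be measured directly. Run all four treatments together without selection, each with at least three replicate dishes of 20 embryos and the same Timentin dose. Then calculate

i = (combined − wounded only) − (inoculated only − untreated).

A wounded, mock-inoculated group shows whether media and handling explain the difference. Prepare for N × Y shoots, and estimate transgenic recovery under selection separately.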